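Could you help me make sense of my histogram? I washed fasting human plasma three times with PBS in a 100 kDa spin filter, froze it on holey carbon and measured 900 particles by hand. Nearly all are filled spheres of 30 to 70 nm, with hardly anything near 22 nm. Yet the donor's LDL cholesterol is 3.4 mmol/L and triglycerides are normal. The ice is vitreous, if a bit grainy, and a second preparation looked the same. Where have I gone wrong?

Most likely the LDL is there but hidden, so you're counting mainly VLDL. LDL should outnumber it roughly tenfold or more. Even after washing, a 100 kDa filter retains antibodies, fibrinogen, HDL and much albumin. These overlap through the ice, making a grain that obscures LDL while larger VLDL still shows.

Clean the plasma on Superose 6, or float it at 1.063 g/mL and dialyse out the KBr, then refreeze. Avoid 35 nm vesicle columns, which deplete LDL. Abundant 22 nm particles would support masking. How much gets hidden is uncertain, so to check, image equal amounts of purified LDL in buffer and in your preparation.

Revisit your images too. LDL may be stuck on the carbon or concentrated in thinner ice, so check there, and try continuous carbon if it avoids the holes. Verify the pixel size, since a binning error turns 22 nm into 44. Spheres that also appear on a PBS-only grid are contamination.

If Superose 6 shows little LDL, skip the filter, which can aggregate it.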